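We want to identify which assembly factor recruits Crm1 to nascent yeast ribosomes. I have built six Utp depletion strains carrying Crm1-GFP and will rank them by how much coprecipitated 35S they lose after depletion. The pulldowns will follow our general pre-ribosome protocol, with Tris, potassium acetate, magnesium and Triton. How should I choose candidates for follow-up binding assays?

Your ranking needs a starting signal, and that buffer can erase Crm1's pre-rRNA recovery even before depletion. Switch binding and washes to 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, including protease and RNase inhibitors. No Ran supplement is required. As this recipe is not widely validated, first confirm 35S, 27S and 20S enrichment in undepleted cells over untagged ones. Then pursue depletions that lower bound 35S relative to both input 35S and captured bait.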